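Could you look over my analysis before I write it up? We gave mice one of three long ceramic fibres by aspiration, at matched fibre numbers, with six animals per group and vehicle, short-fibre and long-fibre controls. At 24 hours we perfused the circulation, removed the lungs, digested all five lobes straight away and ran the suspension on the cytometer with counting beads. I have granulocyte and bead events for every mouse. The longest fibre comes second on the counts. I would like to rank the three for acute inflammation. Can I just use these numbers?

A granulocyte count reflects only the cells that reach the sample tube. That becomes a problem when the sample is lavage fluid, because long fibres can cause congestion, cell aggregates and interstitial thickening, which may stop cells from washing out. A badly inflamed lung can then look mild. How often this happens is unknown, but it is the reason to rank lavage data together with histology of unlavaged lungs taken at the same time.

You digested all five lobes, so your cells never had to wash out through the airways. Airspaces, interstitium and congested patches all went into the suspension. You can rank on your counts in the ordinary way.

1. Apply the same gates to every sample, selecting single, live leukocytes and then granulocytes.
2. Calculate granulocytes per tube as granulocyte events divided by bead events, multiplied by the number of beads added. Divide by the fraction of the digest in that tube to obtain the total per mouse. Use this absolute number, since percentages also move when other populations change.
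3. Plot every animal, and confirm that the long-fibre control stands above vehicle and the short-fibre control.
4. Compare groups with the mouse as the unit. If the spread grows with the mean, take logarithms, then run a one-way analysis of variance with Tukey's comparisons.
5. Order the fibres by their group means, giving fold changes over vehicle and confidence intervals. Where the data cannot separate two fibres, say so.
6. State that doses were matched by fibre number, and give the corresponding masses.

If the longest fibre is still second after this, report it as second. There is no need to dose more mice to look for cells that a wash left behind. Describe the result as a ranking of granulocyte recruitment at 24 hours, since long-term risk also depends on biopersistence and exposure.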